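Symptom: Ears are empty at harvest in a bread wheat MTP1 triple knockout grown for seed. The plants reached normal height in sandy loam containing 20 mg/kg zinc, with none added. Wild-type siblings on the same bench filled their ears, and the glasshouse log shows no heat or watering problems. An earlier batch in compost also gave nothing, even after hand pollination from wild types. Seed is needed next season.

Likely cause: The flowers have zinc toxicity. Without MTP1, stem nodes let surplus zinc through, and even lean soil supplies too much. Normal height does not rule this out. In compost, carpels fail along with anthers, so donor pollen cannot help.

Remedy: Start again with seedlings and genotype them early. Rinse the roots entirely free of soil, then plant in equal volumes of sand and perlite beside wild-type siblings. Three times a week until maturity, apply an otherwise complete nutrient solution containing only 0.005 µM ZnSO₄, buffered at pH 5.8 with 2.5 mM MES.

Check: Shortly before anthesis, anthers should be about 4 mm long and pollen should stain black with iodine. Do not rely on Alexander stain, which can colour dead pollen red. If fertility stays poor, assay anther zinc before adjusting anything. Values above roughly 230 mg/kg suggest continuing toxicity.

Precaution: This remedy rests on few plants of one cultivar, so verify seed set against the siblings. Maintain the line through plants with one functional allele, which stay fertile in compost.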